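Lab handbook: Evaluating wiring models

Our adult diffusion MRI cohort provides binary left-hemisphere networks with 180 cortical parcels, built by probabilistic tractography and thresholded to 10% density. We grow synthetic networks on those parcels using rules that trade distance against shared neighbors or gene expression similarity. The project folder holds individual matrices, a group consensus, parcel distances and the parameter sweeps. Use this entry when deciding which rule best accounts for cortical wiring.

These data arise by reducing streamlines to present or absent edges, most of them short. Each sweep scores its networks by max(KS), the largest gap between cumulative distributions across degree, clustering, betweenness and edge length. Moving short edges hurts this score most, probably because they close many triangles, while moving long edges does more to relocate hubs. A low score therefore mainly vouches for local structure.

1. Calibrate on the consensus. Progressively swap edges for absent ones of similar length, moving each once, in shortest-first, longest-first and random order. Average about 30 runs, tracking all four KS components and nodal degree correlation. This reveals how much damage a given score can hide.
2. Measure placement, which is the step that matters most. Compute recovery as shared edges divided by empirical edges below 30 mm, at 30–90 mm and above 90 mm. Add each band's fraction of generated edges that are false, and the degree rank correlation. A well-scoring model may find half or more of the short edges and almost no long ones.
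3. Fit a distance-only rule and one based on similarity between spatially smoothed random maps. If these match gene expression, its score is no evidence of a genetic mechanism.
4. Compare pairs of participants at the same parcellation and density, since benchmarks shift with resolution. Require the model to reach their range on both max(KS) and degree correlation.
5. Within 10 mm distance windows, compare the fraction of the rule's top-quartile edges that really exist with the window's connection density. Chance performance at long distances calls for a new rule, because reranking its outputs is unlikely to restore hubs.

Evidence for the size of the rewiring effect is thin, so rely on your own calibration. Weighted and subcortical networks remain untested.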